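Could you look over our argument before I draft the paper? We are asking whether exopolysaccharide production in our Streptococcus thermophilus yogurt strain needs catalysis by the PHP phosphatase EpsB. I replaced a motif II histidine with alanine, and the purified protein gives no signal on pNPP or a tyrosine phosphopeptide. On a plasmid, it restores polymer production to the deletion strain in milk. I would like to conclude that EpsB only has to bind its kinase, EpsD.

This pattern can arise when a weakened active site fails on artificial substrates but still handles its protein partner. That possibility rests on limited evidence, so test your own protein.

Add an alanine mutant of the motif III catalytic arginine. Give each mutant two hours with autophosphorylated EpsD, alongside wild-type, EDTA, and enzyme-free controls. Immunoblot, and divide each phosphotyrosine-to-EpsD ratio by the enzyme-free value. Repeat the milk experiment with a folded, normally expressed mutant scoring near one. Your conclusion is supported only if polymer returns while EpsD stays hyperphosphorylated. No rescue means catalysis is probably required.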